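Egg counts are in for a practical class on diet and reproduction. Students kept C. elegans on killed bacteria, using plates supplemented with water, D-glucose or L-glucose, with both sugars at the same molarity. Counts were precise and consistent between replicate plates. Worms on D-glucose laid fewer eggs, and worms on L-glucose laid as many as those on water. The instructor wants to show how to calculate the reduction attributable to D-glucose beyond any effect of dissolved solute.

Let W, L and D be the mean counts. Assuming additive effects, L − W contains osmolarity plus any nonosmotic action common to both glucoses. D − W contains those terms plus an effect specific to D-glucose.

When L differs from W, equimolar sorbitol is needed to separate the first two terms. Here L matches W, so both are negligible, barring a coincidental cancellation.

The usual subtraction therefore holds: D − L ≈ D − W. Report D − L with a confidence interval across replicate plates. The reduction argues against osmolarity and probably reflects metabolism or stereospecific recognition.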